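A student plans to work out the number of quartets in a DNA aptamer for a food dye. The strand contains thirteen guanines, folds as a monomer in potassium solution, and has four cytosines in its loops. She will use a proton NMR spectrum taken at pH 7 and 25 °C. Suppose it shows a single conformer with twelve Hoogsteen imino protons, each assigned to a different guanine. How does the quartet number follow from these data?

Begin by comparing the assigned iminos with the most quartets the strand could build. Each quartet uses four guanines, so a monomer with G guanines has at most G/4 quartets, rounded down. Thirteen guanines allow three, and twelve assigned Hoogsteen iminos account for all three.

That ceiling matters because a neutral spectrum can undercount. In one bromoguanine-substituted DNA, an outer quartet capped by loop cytosines loses its imino signal from roughly pH 6.5 to 8. When a strand has such loops and enough unplaced guanines for another layer, the folded sample should be titrated down to pH 4 before a count is accepted. This aptamer has the cytosines, but a fourth quartet would take sixteen guanines. Only one is left over, so there is no further layer to hide.

The ordinary calculation therefore applies. Every guanine in a quartet donates its H1 proton to a hydrogen bond with its neighbour. This slows exchange with water and gives a resonance at about 10.5 to 12 ppm. With even excitation and full relaxation, each such proton contributes the same area, a. One quartet contributes 4a, and N quartets contribute A = 4Na. Rearranging gives N = A/(4a).

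To use this, the student should record the spectrum with an adequate relaxation delay and water suppression that preserves imino intensity. She should then phase it and flatten the baseline. A well-resolved imino assigned to one guanine supplies a. The integral over all the Hoogsteen iminos, leaving out any impurity, supplies A. Working with areas ensures that two coincident lines still count as two protons.

For the supposed spectrum, A = 12a, so N = 12a/(4a) = 3. The signals require three quartets and the composition permits no more. She should report three from the pH 7 spectrum, with no titration.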